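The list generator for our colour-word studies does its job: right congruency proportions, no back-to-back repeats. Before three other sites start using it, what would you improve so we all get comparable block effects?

I'd have the generator produce one fixed, checked bank of lists for all four sites. Use recorded seeds, assign lists by participant number, and save the list ID and generator version with the data, so nobody's local installation changes the sequences.

Counterbalance block order within each site, since starting with mostly incongruent trials can shrink the later block effect. Fix the block lengths and practice too, for example with 24 practice trials at 50% congruent.

Then add an automatic report of word and colour pairing counts, response frequencies, congruency transitions and run lengths. Banning repeats can distort these even when the totals are right. Check that each quarter of a block stays near its target proportion, and that everyone agrees whether a repeat means the whole stimulus or either feature.

Also log whether each trial needs the same response as its word's last appearance in that block, however far back. Such matches can speed responding and produce block effects despite your repeat ban, so keep their rates by congruency and block type similar across sites. Their contribution is uncertain, so check your block effect with and without that predictor.

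If you want to interpret the effect as control, include a separate set of items that stays 50% congruent in every block, because word and response learning also produces block effects. Otherwise, keep the design you have.

Finally, send a short protocol fixing response mode, key mapping, timing, colours, visual angle and instructions, with matched colour words if languages differ. These may well matter more than the lists. Have each site return one complete pilot log before recruiting, and run all four through the same analysis script.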